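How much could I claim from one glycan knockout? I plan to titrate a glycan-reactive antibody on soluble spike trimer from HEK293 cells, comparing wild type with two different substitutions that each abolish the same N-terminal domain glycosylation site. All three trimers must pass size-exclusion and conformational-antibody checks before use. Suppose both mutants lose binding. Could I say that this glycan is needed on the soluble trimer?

Best answer: Misfolding is the standard objection, and your quality checks address it. Assigning a site from an engineered construct also recalls a mapping trap, in which findings are carried from a piece to the whole.

An antibody can miss S1 but bind a domain within it, or use glycans on that domain that it doesn't need on intact spike. Construct boundaries may be responsible. To be misled that way, though, you must be inferring from a fragment, and your mutations are already in the intact antigen, where fragment leads go for confirmation.

So yes, read it directly. Divide each mutant's area under the curve by the wild-type area, give the replicate variation, and report that binding to the soluble trimer depends on that glycan.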